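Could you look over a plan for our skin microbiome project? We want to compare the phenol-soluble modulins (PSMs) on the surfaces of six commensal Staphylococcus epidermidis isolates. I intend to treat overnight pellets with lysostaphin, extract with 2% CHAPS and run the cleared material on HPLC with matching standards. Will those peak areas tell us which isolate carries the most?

I would base the comparison on washes of unbroken cells. In overnight S. aureus Newman, your preparation recovers less PSMα3, and less of the combined PSMα1 and δ-toxin peak, than washing does. That loss is not established for S. epidermidis, but it is worth checking before you rank isolates.

Collect 5 ml per culture at 2,300g for 20 minutes. Vortex the cells for 10 minutes in 300 µl of 6 M guanidine hydrochloride, spin at 20,400g for 5 minutes, and prepare the supernatant for HPLC.

For the check, incubate replicate pellets with lysostaphin or buffer alone. Bring both to 2% CHAPS in equal volumes, clear them, and compare PSM per cell equivalent. Consistently lower lysate values show loss without identifying its cause.

Equal or higher values could conceal loss behind released intracellular peptide. In that case, add a known spike near the native amount before digestion and subtract an unspiked lysate. Trust lysates only if nearly all the spike returns.

For your surface question, rank the isolates by extractable PSM per cell equivalent in the washes.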